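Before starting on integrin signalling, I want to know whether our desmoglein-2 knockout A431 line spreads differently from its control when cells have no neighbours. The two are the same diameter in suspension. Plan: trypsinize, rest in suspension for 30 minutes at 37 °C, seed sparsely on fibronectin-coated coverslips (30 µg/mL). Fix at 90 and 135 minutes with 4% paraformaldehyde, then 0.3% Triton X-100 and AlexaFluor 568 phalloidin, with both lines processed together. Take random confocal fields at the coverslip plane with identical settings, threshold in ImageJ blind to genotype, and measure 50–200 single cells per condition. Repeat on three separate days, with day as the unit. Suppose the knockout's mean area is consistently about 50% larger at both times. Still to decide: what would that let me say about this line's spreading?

My first thought is that I am measuring a phalloidin outline, so could the knockout look larger simply because its actin stains differently? A brighter edge would cross the threshold further out, and dim lamellae in the control could be missed. But 50% more area means about 22% more radius, or roughly 3 µm all the way around a cell 30 µm across. Confocal blur moves an edge by only a few tenths of a micrometre. The threshold would have to discard a broad band of control cytoplasm, which is unlikely because spreading edges are rich in actin and stand out against bare glass. Overlaying a few masks on contrast-stretched images would reveal an error that large.

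Could the knockout simply be bigger, or recover sooner from trypsin? Equal diameters in suspension dispose of the first possibility. A brief head start should fade as the control catches up, so the same gap at 90 and 135 minutes argues against the second, although I cannot assume either line has reached its final area.

I would therefore conclude that this knockout line spreads more than its control on fibronectin, covering about 50% more area at both times, and that the difference needs no cell–cell contact. That is a sound starting point for the integrin work. Attributing it specifically to desmoglein-2 loss would take a rescue or an independent knockout, but the statement about this line stands as planned.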